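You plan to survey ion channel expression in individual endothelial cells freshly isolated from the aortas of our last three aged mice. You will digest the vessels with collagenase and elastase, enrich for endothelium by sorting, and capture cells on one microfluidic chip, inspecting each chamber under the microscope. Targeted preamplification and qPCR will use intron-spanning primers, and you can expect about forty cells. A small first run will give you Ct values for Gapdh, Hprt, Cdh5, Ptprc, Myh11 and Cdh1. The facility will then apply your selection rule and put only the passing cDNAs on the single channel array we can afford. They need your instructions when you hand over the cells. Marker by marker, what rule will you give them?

With about forty cells and no more mice, every wrongly rejected cell is lost for good, while every contaminant could put false channels into the survey. Sorting and chamber inspection already remove much of the contamination and most doublets, so each marker must justify any further exclusions.

It is tempting to require both housekeeping genes. However, single cells transcribe in bursts, and a modest transcript such as Hprt can go undetected in a healthy cell. Gapdh is usually more abundant, but it also varies. A clear Cdh5 signal already shows that lysis, reverse transcription and amplification worked, and the intron-spanning primers make genomic DNA an unlikely source.

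Now consider what else an aortic digest contains. Leukocytes accumulate in aged vessels and carry their own channels, so Ptprc is a meaningful warning. Smooth muscle is plentiful, and digestion can release its RNA into the suspension. A trace of Myh11 could therefore accompany many good endothelial cells, whereas a strong signal suggests an attached cell or fragment that microscopy missed. Its level matters more than its presence.

Cdh1 marks epithelium, but a cleanly dissected aorta has no epithelial layer. In a sorted, Cdh5-positive cell, it is more likely to reflect stray expression than mistaken identity.

I would tell the facility to take chambers containing one intact cell and require Cdh5 within the instrument's reliable detection range. They should record Gapdh and Hprt without rejecting on either, and reject any cell with reliably detected Ptprc. They should reject for Myh11 only when its Ct is lower than that of Cdh5 or within three cycles above it, and record Cdh1 without excluding on it. Every remaining cDNA goes on the array. Afterwards, I would check whether channels typical of smooth muscle cluster in the cells with trace Myh11. I am fairly confident this rule will preserve most true endothelial cells, although the three-cycle margin is a judgement and not a calibrated boundary.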